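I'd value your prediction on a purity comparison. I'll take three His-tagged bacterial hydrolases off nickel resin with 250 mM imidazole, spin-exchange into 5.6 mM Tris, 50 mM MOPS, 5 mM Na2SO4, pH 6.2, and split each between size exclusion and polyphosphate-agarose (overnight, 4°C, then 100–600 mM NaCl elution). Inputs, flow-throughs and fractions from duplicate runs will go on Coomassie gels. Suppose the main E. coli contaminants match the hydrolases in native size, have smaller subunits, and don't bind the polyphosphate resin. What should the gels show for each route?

The pH of 6.2 catches my eye, because the His tags will be partly protonated, which favours binding to polyphosphate. Could the sulfate compete? At 5 mM, with a total ionic strength of roughly 20 mM, it is unlikely to displace a long polyanion making multiple contacts. I would expect the hydrolases to bind overnight, though their affinities may differ.

Size exclusion separates by native size, so the contaminants will travel with the hydrolases, perhaps in one convincingly symmetrical peak. SDS will then dissociate them into their smaller subunits. Those fractions should show the hydrolase band with lower bands rising and falling alongside it, and look little cleaner than the input.

On polyphosphate-agarose, the same lower bands should appear in the flow-through, with the hydrolase band depleted. Each hydrolase should then emerge in the salt fractions, although I can't predict exactly where between 100 and 600 mM. So I expect polyphosphate to give the cleaner preparation for all three, with one dominant band at the hydrolase's subunit mass and the smaller bands faint or absent.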